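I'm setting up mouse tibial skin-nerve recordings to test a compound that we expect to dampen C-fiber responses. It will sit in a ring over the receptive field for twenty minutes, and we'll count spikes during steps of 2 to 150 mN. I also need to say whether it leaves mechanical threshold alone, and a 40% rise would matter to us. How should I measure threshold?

Since you may end up claiming that something stayed constant, start from the smallest change you care about. Any method that tests at fixed levels can overlook a change smaller than the gap between them, however carefully it is used.

The customary tool would be von Frey filaments, whose neighbors often differ 1.5- to 2.5-fold. Your 40% fits inside one such gap. Some fibers would cross to the next filament, but the group medians could easily coincide. With spike counts falling, you would be tempted to say that the compound acts only above threshold.

Equal filament medians couldn't establish that, so measure the force at the first evoked spike during a continuous ramp. This probably detects smaller shifts, although direct evidence is lacking. Put a feedback-controlled probe on the field's most sensitive spot and try 0 to 100 mN over 10 seconds. Slow it if pilot fibers fire almost immediately, then fix the rate and tip for both compound and vehicle. Enter silent fibers as having thresholds above the maximum, and run your steps separately. Describe threshold as preserved only if the confidence interval for the treated-to-control ratio excludes a rise to 1.4 and any fall that would matter.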